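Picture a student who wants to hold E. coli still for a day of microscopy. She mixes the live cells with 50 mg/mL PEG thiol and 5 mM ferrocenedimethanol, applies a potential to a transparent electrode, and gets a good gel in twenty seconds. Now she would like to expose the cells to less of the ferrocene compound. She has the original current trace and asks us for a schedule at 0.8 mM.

Settle the concentration first, with the cells in the mixture. Have her step down from 5 mM, plot thickness against charge at each level, and stay comfortably above where growth stalls. Expect that near 2 mM, although this figure rests on one formulation and runs of up to two minutes. Why can't she just wait for the same charge at 0.8 mM? Because gel grows on the oxidant left after competing consumption, and even a modest bacterial population probably leaves almost none. The recycled mediator still registers as current. Only when delivery clearly wins does the clock become useful.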